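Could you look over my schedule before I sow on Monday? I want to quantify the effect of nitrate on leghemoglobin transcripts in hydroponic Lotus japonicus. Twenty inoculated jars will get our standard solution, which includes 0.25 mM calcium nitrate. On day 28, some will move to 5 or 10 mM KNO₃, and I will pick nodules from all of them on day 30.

Take the nitrate out of your growth solution from inoculation onward, replacing the calcium with 0.25 mM CaCl₂ and leaving the nodules to supply nitrogen. Your recipe delivers 0.5 mM nitrate. Plants nodulate happily on that, but it can roughly halve the more sensitive leghemoglobin transcripts within two days. Against such a baseline, a tenfold repression would read as fivefold.

On day 28, give four jars each 0, 0.5, 5 or 10 mM KNO₃, and give the last four 10 mM KCl. Collect on day 30 as planned, calculating every change against 0 mM.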